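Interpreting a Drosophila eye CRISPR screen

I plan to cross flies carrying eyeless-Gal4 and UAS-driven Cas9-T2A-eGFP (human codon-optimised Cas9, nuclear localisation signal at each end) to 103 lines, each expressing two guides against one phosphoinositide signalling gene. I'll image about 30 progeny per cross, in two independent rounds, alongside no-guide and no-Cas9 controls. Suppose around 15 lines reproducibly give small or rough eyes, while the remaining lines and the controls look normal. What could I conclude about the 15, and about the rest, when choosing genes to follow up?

The experimental flies differ from both controls in undergoing DNA cutting as well as losing a gene. Damage from double-strand breaks therefore does not cancel in that comparison and could itself roughen eyes. However, roughly 88 other lines also carry Cas9 and two guides yet look normal. Unless most are inactive, cutting alone cannot readily explain the hits, although individual guides could have off-target effects.

Another concern is that incomplete T2A skipping leaves eGFP attached to Cas9. This would matter only if most of the enzyme were both fused and inactive. T2A generally works efficiently in flies, and Cas9 tolerates fluorescent protein fusions. Fifteen reproducible phenotypes requiring both Cas9 and guides also indicate an active enzyme.

Editing efficiency does vary between guides, so it cannot be assumed equal across lines. In-frame repairs, persistent protein and replacement of mutant cells by healthy neighbours can all conceal a requirement.

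The 15 are thus sound candidates for genes needed in eye growth, survival or patterning, and merit follow-up with independent guides, mutant alleles or rescue. The rest showed no visible defect under these conditions. They take lower priority, but incomplete editing, redundancy or functions invisible externally, such as phototransduction, prevent calling them dispensable.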